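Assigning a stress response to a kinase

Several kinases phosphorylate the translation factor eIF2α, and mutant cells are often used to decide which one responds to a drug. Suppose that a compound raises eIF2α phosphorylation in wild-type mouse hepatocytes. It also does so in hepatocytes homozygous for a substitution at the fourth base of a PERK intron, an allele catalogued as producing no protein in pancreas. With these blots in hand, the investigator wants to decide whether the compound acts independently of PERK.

A response that survives in a mutant shows independence only if the mutant cells lack the kinase's activity. Here that premise comes from another organ. An intronic substitution preserves the coding exons, and one beyond the first two donor bases may allow some correct splicing or in-frame skipping. The related kinase GCN2 illustrates the danger: its Atchoum allele, described as eliminating the protein in macrophages, yields protein in both resting and UV-treated fibroblasts. The working assumption should therefore be that these hepatocytes contain some PERK.

The decisive step is to obtain hepatocytes with a validated PERK deletion. Before blotting, establish which possible mutant products carry the antibody's epitope. Each skipped codon removes about 0.11 kDa, so a band of apparently normal size need not be intact protein.

Next, prepare wild-type, splice-mutant and deletion cells, both untreated and exposed to a known activator such as thapsigargin. Lyse them directly in denaturing buffer and run them together. Detect total and phosphorylated PERK on parallel membranes. Lack of phosphorylation does not demonstrate lack of protein, and reprobing after peroxide quenching can understate the total because the first antibody stays bound.

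A band found in wild type and the splice mutant, but not in the deletion, indicates residual PERK. One found in all three suggests cross-reactivity. Estimate the amount as follows:

Residual fraction = (mutant band ÷ mutant loading signal) ÷ (wild-type band ÷ wild-type loading signal).

If PERK persists, retest the compound in the deletion. Loss of the response supports PERK dependence, whereas a surviving response shows that another route exists.

How often such alleles leak is uncertain. Even for Atchoum, the evidence is unquantified and does not separate cell type from assay sensitivity or show that the protein functions. Some splice mutants are true nulls, and the three-genotype blot is how to recognize them.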